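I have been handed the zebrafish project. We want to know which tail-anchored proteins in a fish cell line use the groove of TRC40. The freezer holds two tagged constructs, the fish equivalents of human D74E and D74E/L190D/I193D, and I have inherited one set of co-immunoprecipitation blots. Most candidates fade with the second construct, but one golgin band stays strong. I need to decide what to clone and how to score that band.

I should clone the equivalent of D74E/L190K/I193K before calling that golgin groove-independent. Aspartates can change what the groove accepts, so a surviving band could still be a client. I will check its transmembrane segment for a central histidine, which predicts retention in human golgins, whereas backup pathways do not. Then I will compare client-to-bait ratios with the plain trap. Loss with lysines alone would suggest charge-sensitive groove binding, and persistence with both mutants would suggest another mode. The human evidence is narrow, so I will also mutate any such histidine.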